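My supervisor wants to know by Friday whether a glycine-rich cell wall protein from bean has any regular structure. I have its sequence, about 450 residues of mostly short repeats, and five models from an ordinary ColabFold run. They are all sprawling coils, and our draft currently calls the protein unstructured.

Those five models share one MMseqs2 search, so their agreement cannot tell me whether it missed the repeats. If it did, I would expect coil even from a protein that folds.

I will tally aligned, non-gap sequences residue by residue. If the repeats are bare, I will give the unmasked sequence to Jackhmmer, pool its UniRef90, small BFD and MGnify hits, recheck depth and rerun AlphaFold2. A gain of a few hundredfold is possible.

Should a reproducible fold appear, I will propose it tentatively and show both searches. Until I have checked, "unstructured" comes out of the draft.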